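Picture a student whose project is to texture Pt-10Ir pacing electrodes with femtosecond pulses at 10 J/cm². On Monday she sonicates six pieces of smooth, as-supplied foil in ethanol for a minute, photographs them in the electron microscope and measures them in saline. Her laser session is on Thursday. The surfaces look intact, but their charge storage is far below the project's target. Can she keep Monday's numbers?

Blaming the bath would make her throw away a sound baseline. When does ultrasound cost you performance? It does so when laser-grown pillars are present, since bits several micrometers across can snap off while the remaining texture looks fine. Now look at her calendar. These foils have yet to meet the laser, and smooth metal has no delicate pillars to lose. Modest charge storage is just what you expect from so little surface area. She should keep her cleaning routine, integrate absolute current over the time of one cycle, divide by geometric area, and record the result as her untextured reference.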